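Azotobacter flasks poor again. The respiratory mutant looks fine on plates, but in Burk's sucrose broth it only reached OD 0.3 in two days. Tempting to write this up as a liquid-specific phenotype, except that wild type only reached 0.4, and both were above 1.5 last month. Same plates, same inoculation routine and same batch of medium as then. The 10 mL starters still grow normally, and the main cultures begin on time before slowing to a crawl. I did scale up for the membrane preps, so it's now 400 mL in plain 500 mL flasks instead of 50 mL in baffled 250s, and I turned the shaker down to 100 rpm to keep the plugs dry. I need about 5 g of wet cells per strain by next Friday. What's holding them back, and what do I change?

They're almost certainly short of oxygen. Azotobacter respires exceptionally fast, and you've overfilled the flasks, lost the baffles and slowed the shaker all at once. A normal start followed by a crawl in both strains fits, so there's no liquid-specific phenotype to write up.

1. Go back to baffled flasks at one-fifth full or less, ideally 400 mL in 2 L, at 200 to 250 rpm and 30°C. The shallower fill should keep the plugs dry, but test with water first.
2. To confirm it today, move 50 mL of each stalled culture into a baffled 250 at the old speed. A clear rise by tomorrow settles it. If neither these nor fresh inocula grow, remake the medium, checking iron and molybdenum.
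3. Assuming roughly 3 g of wet cells per litre, plan on 2 to 2.5 L per strain and weigh the test pellets to refine that. Fresh starters need scaling up to about 100 mL each.
4. Inoculate by Monday and harvest both at matched OD in late exponential phase, leaving time for another batch. If big flasks are scarce, you can pool smaller ones or freeze successive harvests at −80°C.

Keep the stalled cells out of the membrane preps, since oxygen limitation changes the respiratory chain you're comparing.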